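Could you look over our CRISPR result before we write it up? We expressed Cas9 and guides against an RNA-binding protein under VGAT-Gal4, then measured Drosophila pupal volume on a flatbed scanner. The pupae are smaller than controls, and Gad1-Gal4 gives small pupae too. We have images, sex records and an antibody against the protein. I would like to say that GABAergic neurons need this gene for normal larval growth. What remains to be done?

Your drivers may shrink pupae through different neurons. Their common versions have distinct, only partly GABA-positive larval patterns, and VGAT-Gal4 alone includes the growth-regulating insulin-producing cells (IPCs).

First, stain reporter crosses for Ilp2 and GABA, including early larvae, because edits persist after a driver switches off. Next, edit the gene with Ilp2-Gal4, even if insulin signalling looks normal, since IPCs appear to affect size by other routes too.

The decisive cross adds Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockout. Scan each sex against matched controls, with and without this protection. Restored volume implicates IPCs, partial recovery suggests several sites, and no recovery points elsewhere. This application is unproven, and Gal80 cannot undo earlier cutting, so confirm with your antibody that IPCs keep the protein.

If Ilp2-Gal4 and Gad1-Gal4 each give part of the pan-neuronal knockout effect, combine them to test additivity. For now, write "required in Gad1-Gal4-expressing cells". Calling those cells GABAergic takes an intersectional experiment validated by GABA staining.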